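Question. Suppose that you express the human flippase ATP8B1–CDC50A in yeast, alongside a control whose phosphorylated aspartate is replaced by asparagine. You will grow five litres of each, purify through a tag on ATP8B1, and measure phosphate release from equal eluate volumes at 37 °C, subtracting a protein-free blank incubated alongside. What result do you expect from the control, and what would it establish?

Model answer. Spontaneous ATP breakdown is the obvious worry, but the incubated blank accounts for it.

Less secure is the reliance on one alteration whose other consequences go unmeasured. Different functions often depend on the same part of a protein, so their combined loss gets charged to just one. For example, a double mutation used to abolish lipid binding by the scaffold TKS5 also abolishes its association with a membrane protein. Its failure to reach endosomes then makes a modest lipid contribution look indispensable.

Here the target is phosphorylation, and the untested assumption is that the complex still accumulates. The control will probably show little activity. However, if it contains little complex, it will also lack contaminants that copurify with the complex, and the comparison could overstate ATP8B1's share of the hydrolysis.

In yeast Drs2p–Cdc50p, the equivalent mutation, D560N, greatly reduces expression and hence yield of both subunits, for reasons not established. The dephosphorylation mutant E342Q gives normal yields and is the better control. ATP8B1 may differ, so build its corresponding glutamate-to-glutamine mutant and purify all three on a small scale. Load eluates representing equal culture volumes beside a wild-type dilution series, and calculate r, mutant yield per litre divided by wild-type yield. Each mutant would need five litres divided by r. Prefer the glutamine mutant, provided that both subunits are plentiful and lipid-stimulated activity is absent.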